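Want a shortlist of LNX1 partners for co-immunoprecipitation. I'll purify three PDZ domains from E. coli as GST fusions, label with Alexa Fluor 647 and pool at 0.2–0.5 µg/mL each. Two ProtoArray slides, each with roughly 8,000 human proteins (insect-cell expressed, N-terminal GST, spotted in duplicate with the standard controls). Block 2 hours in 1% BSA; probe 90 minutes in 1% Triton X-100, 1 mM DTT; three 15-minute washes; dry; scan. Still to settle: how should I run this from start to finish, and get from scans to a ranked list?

Because both your probes and the spotted proteins carry GST, it is worth asking whether the tags could pair. GST forms stable dimers, however, so both sides arrive already paired, and binding would require subunit exchange or unpaired tags. With roughly 10 nM of each probe, 90 minutes of incubation and long detergent washes, that should be slight. To corrupt the ranking it would have to rival real binding, in which case the array's GST control spots would light up and signal would broadly follow protein content. You can check both without another slide. The N-terminal tags also leave the C-termini available, which suits PDZ recognition.

I would go ahead as planned. Check that the fusions are intact, exchange them into amine-free buffer, and label lightly, at about one or two dyes per molecule. Remove free dye and spin out aggregates before pooling. Block both slides for 2 hours, probe for 90 minutes in your Triton and DTT buffer, and give the three washes, keeping the slides cold, wet and dark. Rinse briefly to remove salt, spin dry, and scan at about 635 nm with identical, non-saturating settings.

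Align the lot-specific grid using the fluorescent landmarks, flag damaged spots and subtract local background from median intensities. Confirm that the GST and buffer controls are near background. Average concordant duplicates, calculate Z-scores per slide with controls excluded, and keep proteins above about three on both slides. Rank these by mean Z-score, using the supplied protein amounts to flag hits that are bright mainly because they are abundant.

For co-immunoprecipitation, take the top ten to twenty, favouring plausible C-terminal PDZ motifs, native termini in the spotted constructs and a cellular location shared with LNX1. The list represents binders of the pool, so assigning a particular domain will need individual probes.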